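A microbiologist seeing one band on a pulsed-field gel would ordinarily count one plasmid. Yet a large circular plasmid, once cut open, can migrate right on top of a linear one of similar length, and so go uncounted.

A biochemist might equally trust an activity band of the enzyme SOD1 fused to EGFP. In mouse cells, it overlaps the native enzyme, as a lane of untransfected cells can reveal. Things that move together get measured together.

Exercise.

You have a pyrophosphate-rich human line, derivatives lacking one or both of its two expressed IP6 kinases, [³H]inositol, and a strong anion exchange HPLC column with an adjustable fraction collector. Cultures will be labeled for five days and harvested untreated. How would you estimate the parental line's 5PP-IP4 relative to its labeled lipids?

Solution. A column also sorts by movement alone, so the whole peak may overstate its named compound. The counterpart of the hidden plasmid is probably a co-eluting inositol phosphate, and the counterpart of the untransfected lane is the double knockout. Expect its peak to be much smaller but still present, although this rests on one line.

This blank is imperfect, because deleting the kinases also raises an earlier peak of I(2,3,4,5,6)P5 or its enantiomer. Mark both positions with standards and keep their fractions and integrals apart. Confirm that the knockout lacks detectable IP7 and IP8. Divide the counts at the 5PP-IP4 position by lipid counts, then subtract knockout from parent, in at least three experiments. The difference estimates 5PP-IP4, provided that the unidentified remnant is unchanged.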